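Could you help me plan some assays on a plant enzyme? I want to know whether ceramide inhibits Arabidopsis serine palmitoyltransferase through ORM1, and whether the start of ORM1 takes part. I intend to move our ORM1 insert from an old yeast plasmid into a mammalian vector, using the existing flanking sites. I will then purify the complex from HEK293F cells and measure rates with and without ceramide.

Before moving the insert, check whether those sites would carry old cloning bases along in front of the start codon. With human ORMDL3 in pCAG and HEK293F cells, one 14-nucleotide remnant yields mostly an apparently N-terminally shortened protein. It assembles, but the purified complex ignores ceramide. Whether your ORM1 construct would behave similarly is unsettled, but the precaution is cheap, and verifying the coding region would not catch it.

1. Choose a restriction site that leaves the inherited bases behind, and preserve the native second residue.
2. If you also want to use a version carrying those bases, prepare it beside the clean one and a deliberate N-terminal truncation. Use a gel that separates the last two.
3. Assay with and without ceramide, because gels can miss single-residue changes.
4. If both versions give one full-length band and matching regulation, either will serve. If the clean one loses a lower band or gains inhibition, use it. Identify the N-terminus of any persistent lower band by mass spectrometry.

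Build the clean version now and make it your default.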